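How would you know if a tag had changed the protein you were studying?

In leaves, two interacting proteins can be located by giving each a fragment of a fluorescent protein. When one partner is a tiny membrane protein, exchanging the fragments can erase the signal from a whole class of organelles while others still glow, possibly because a targeting signal gets covered.

In fission yeast, cells with fluorescently tagged spindle motors can grow and make spores almost normally. Yet the motors are partly disabled, as the abnormal spindles of the first meiotic division reveal.

In both, the attachment interferes with one activity that the reassuring observations never test.

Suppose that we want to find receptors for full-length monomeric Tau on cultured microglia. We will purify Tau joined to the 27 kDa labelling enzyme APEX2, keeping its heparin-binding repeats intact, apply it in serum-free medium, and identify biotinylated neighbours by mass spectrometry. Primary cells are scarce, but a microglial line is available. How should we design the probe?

Here too, a protein with a large passenger must represent the native one.

| Case | Attachment | False comfort | Activity at risk |
|---|---|---|---|
| Leaf | Fluorescent fragment | Bright signal | Targeting |
| Yeast | Fluorescent protein | Healthy growth | Spindle control |
| Tau | APEX2 | Intact repeats | Surface binding |

An obstructed probe would wash away, and real receptors would go unreported.

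The comparison cannot tell you which end is vulnerable. For Tau, N-terminal APEX2 abolishes detectable binding to neuroblastoma cells, probably by masking a binding region there, whereas the C-terminal fusion binds. Suspect the same on microglia, and make the C-terminus your default. Purify both orientations and free enzyme, and titrate them on the cell line at matched molarities around 200 nM. After 30 minutes at 4 °C, wash cold and immunoblot beside the inputs. Subtract the free enzyme signal, and take forward the fusion whose net binding rises with dose.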